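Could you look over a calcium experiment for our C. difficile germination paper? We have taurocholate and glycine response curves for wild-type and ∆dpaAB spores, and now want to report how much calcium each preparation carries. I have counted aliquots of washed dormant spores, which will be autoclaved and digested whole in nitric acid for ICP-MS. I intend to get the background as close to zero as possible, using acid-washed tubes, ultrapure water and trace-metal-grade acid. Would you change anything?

Go ahead and make the reagents as clean as you can.

Removing background calcium causes trouble when living spores must germinate in the assay. They appear to need low-micromolar calcium, probably as a cofactor, far below co-germinant levels, so depletion can make the calcium signal look essential. For that question, one keeps the trace background and examines EGTA inhibition and matched add-back separately. Your aliquots will be killed and digested, so nothing has to germinate, and stray calcium only raises your blank.

1. Carry reagent blanks through every stage, including autoclaving, to capture contamination from handling.
2. Digest each entire aliquot with its liquid, because heating releases calcium from spores.
3. Calibrate with standards in the same acid matrix, and include an internal standard.
4. Spike a spare aliquot with a known amount of calcium to check recovery.
5. Subtract the process blank and divide by the spore count, using independent preparations as replicates.

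Expect the mutant to contain much less calcium, and check that its readings exceed your quantification limit.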